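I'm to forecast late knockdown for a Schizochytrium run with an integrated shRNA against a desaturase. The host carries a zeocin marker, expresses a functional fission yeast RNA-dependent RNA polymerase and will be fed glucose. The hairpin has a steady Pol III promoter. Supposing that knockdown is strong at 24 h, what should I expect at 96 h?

I'd be extending an early response across days of exposure, and responses often dwindle over that long. Ordinary Schizochytrium is a case in point. Silencing slackens even when the promoter's native transcript is constant, so early values need a provisional discount of about 20% to avoid overpromising.

But that applies to a host without an RNA-dependent RNA polymerase, possibly because nothing amplifies the signal. Ours expresses the very enzyme that stabilises silencing in this organism. Indeed, the discount is inferred from what that enzyme recovers, so subtracting it would count a loss already remedied.

I'll forecast strong knockdown at 96 h, near the early value, and leave the run as planned.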